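When you describe a mixture with one number, you can miss a transformation in part of it. Think of a drug milled into nanocrystals. During storage, a few long needles may grow, probably at the expense of the finest particles. Average size, dominated by the remaining small crystals, says all is well. You have to look for needles specifically.

Now try a prediction.

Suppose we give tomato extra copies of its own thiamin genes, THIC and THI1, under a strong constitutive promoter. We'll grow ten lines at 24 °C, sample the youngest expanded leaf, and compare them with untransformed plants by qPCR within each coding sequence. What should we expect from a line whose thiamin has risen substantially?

Again we have one number for a mixed population. Our needles are the transgenic messages, and our small crystals are the native ones. The mechanisms differ, but if native messages dwindle, the sum will understate the new ones, and we could mistake success for failure.

So I wouldn't promise you a big signal. Arabidopsis carrying both transgenes can gain more than tenfold in free thiamin with neither total noticeably raised. Its own copies seem to be turned down, even THI1, which has no riboswitch to explain it.

Tomato may or may not follow. To find out, assay a native-only untranslated region, which should fall if there is compensation. Meanwhile keep the ordinary-looking lines, and judge them by transgene-specific primers and by measuring free thiamin, its monophosphate and its pyrophosphate one by one.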